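A sheep's nasal swab can test negative for mycoplasma undiluted, yet positive at one-tenth strength. I read that something in the extract, possibly background DNA, inhibits PCR, and that diluting it can more than repay the loss of target.

My other reading concerned oxidized glutathione in blood. Solvent-extracted samples read low against unextracted standards, probably because residual solvent slows the assay enzyme. Processing standards identically corrects the bias. Both methods suffer from what arrives with the target.

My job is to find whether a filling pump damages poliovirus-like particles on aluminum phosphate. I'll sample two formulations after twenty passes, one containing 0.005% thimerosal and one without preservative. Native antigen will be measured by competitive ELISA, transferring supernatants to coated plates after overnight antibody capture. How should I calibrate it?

These samples will bring different solutes to one detection step, so equal amounts needn't give equal signals. Thimerosal stands where the swab inhibitor and solvent stood. Unlike those assays, mine translates a weaker signal into more target, so a preservative-free calibrator could make a damaging pump look gentle. Dilution alone won't serve, because I need the whole curve, including its concentrated end. Matching is the remedy to borrow.

Thimerosal carried onto the plate can depress the top signal and alter the slope, apparently by affecting coating antigen or antibody. I'll hold back unpumped material from each formulation at 4 °C, with identical antigen, adjuvant, buffer and preservative. Each pumped sample will be diluted beside its own reference and fitted with that reference's plateaus and slope. Percent remaining will be 100 times the reference's midpoint concentration over the sample's.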